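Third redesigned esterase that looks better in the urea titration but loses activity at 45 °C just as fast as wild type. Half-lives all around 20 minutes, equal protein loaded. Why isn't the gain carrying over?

Urea measures equilibrium stability, usually near room temperature, while your half-life probably reflects irreversible inactivation starting from a local opening that the redesigns haven't touched.

Repeat the decay over a tenfold concentration range, spinning samples to check for soluble protein. Faster loss when concentrated suggests aggregation, so target exposed hydrophobic patches. Faster loss when dilute suggests adsorption or subunit dissociation, so try low-binding tubes with 0.1 mg/mL BSA first. An unchanged rate points to local unfolding or chemical damage, and a gel and intact mass will reveal clipping or oxidation.

If the protein is intact, aim the next designs at flexible loops near the active site. Screen by residual activity after 30 minutes at 45 °C, where wild type should retain about 35%.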